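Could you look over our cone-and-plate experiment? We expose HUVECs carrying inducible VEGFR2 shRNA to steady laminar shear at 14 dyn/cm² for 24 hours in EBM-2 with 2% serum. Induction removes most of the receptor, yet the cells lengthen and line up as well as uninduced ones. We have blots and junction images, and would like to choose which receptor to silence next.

The EBM-2 under your cone could explain this. With 2% serum, it lets HUVECs align and elongate despite VEGFR2 depletion, although shear still phosphorylates the receptor. In M199, both responses need VEGFR2, with or without growth supplements.

Before changing targets, shear induced and uninduced cells from one donor in both bases at 2% serum and 15 dyn/cm², switching media four hours beforehand. Include Tie-2 knockdown, which impairs both responses in either base. Test whether the induction effect differs between media. Evidence for this medium effect is limited, so confirm it on your instrument.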